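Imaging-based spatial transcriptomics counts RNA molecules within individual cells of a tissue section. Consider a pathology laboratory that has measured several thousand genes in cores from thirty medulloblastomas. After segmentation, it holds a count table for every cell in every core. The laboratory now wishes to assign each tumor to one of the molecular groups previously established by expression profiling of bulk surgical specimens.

The usual approach totals every cell to imitate bulk tissue, but a core's detected cells need not reflect their contributions to bulk RNA. Abundant normal cerebellum or stroma can shift a tumor toward the wrong group. Instead, identify neoplastic cells by markers and, where coverage allows, inferred copy number. Sum only their raw counts, then normalize to the reference, correct platform effects and classify. Results vary between laboratories, and groups defined mainly by stromal or immune expression may be missed, so test this profile and the all-cell total against matched bulk.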